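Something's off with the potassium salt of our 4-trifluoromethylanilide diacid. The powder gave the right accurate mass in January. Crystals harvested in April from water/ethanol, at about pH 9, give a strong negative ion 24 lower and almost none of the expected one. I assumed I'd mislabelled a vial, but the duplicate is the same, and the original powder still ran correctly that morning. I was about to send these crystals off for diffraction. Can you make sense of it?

Your CF3 has very probably hydrolysed to a carboxylic acid, which lowers the mass by 23.998. Deprotonating the anilide NH lets a para CF3 expel fluoride, and months at pH 9 could do it. The duplicate and the intact powder both point to the crystallisation conditions.

Check the accurate mass, then run fluorine NMR on rinsed crystals and the liquor. Expect little CF3 near −60 ppm, and fluoride near −120 in the liquor unless the glass has consumed it. Acidifying that liquor would generate HF.

The crystals are still worth sending if you want that structure, but label them as the suspected triacid salt. For the original compound, regrow from the powder over days, cold, near pH 7 and with minimal water, or crystallise the free diacid.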